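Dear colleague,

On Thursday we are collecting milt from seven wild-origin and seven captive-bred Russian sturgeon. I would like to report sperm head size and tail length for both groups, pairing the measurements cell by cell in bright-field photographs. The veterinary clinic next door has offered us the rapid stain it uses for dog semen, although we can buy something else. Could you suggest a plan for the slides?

Dear colleague,

Please buy Spermac. If the clinic's stain is Diff-Quik, it will swell even fixed heads, inflating the sizes in both groups. Cutting the time sacrifices the tails, and switching to plain eosin brings the same trouble.

On Thursday, leave the smears in Spermac fixative for 5 minutes and dry them at 37 °C for 15. Follow with one minute each of A, B and C, washing under the tap every time. You should get visible tails and sizes close to electron microscopy figures. Confirm that the first slides show slender heads before finishing the others.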